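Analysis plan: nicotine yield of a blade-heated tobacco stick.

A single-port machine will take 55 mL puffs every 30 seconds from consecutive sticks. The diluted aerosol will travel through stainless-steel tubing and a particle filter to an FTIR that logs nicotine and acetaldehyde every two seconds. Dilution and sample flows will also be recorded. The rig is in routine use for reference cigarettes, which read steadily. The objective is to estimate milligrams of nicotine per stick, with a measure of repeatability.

The customary analysis drops the opening sticks as conditioning and averages the later plateau, which can understate this product's yield. Heated-tobacco condensate probably builds into a nicotine sink in the tubing and filter, shrinking and delaying successive peaks. A plateau may therefore represent steady loss. Cigarettes may show no such behaviour and cannot validate the rig. Our estimate will rest on the earliest sticks after cleaning.

1. Every run will begin with short, clean lines and an unused filter.
2. Dilution will be high enough to keep filter flow steady, while leaving the nicotine tail measurable against a quantification limit of roughly 1 ppm.
3. A pilot of twelve sticks will chart yield and lag against stick number. Lag is the nicotine peak time minus the acetaldehyde peak time. Replicate first sticks, each on a cleaned path, will provide a standard deviation.
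4. Sticks will be retained from the first onward, ending before lag rises by more than one measurement interval (two seconds) or yield falls by more than twice that standard deviation. We provisionally expect three or four. These thresholds are untested, so the plots will accompany the report.
5. Five short runs will follow, with cleaning between them.
6. Each yield will be Y = Q × ∫(C − background) dt, including the tail. Q is total diluted flow and C is diluted mass concentration, at matching temperature and pressure. Estimates from peak concentration will count only as upper limits.
7. Retained sticks will be averaged within runs. We will report the mean and standard deviation across runs, together with the cutoff.
8. We will verify that cleaning restores signal and timing, look for carryover with air-only puffs, and compare against pad collection with chromatography, since clean filters also remove droplets.

Evidence for this drift is qualitative and narrow. If our pilot shows stable timing and recovery, longer runs will be allowed.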